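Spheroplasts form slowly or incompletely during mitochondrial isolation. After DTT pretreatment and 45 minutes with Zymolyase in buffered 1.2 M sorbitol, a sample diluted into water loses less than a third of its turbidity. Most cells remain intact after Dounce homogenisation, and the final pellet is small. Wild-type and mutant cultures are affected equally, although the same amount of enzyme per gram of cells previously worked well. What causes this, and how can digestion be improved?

The likeliest cause is weakened Zymolyase, given that the same dose used to work and both strains are affected. The water test shows that digestion is failing, so harder homogenisation would mostly damage the mitochondria you do release.

Consider these causes in order:

- The enzyme has lost activity or is a different grade. Use a fresh vial, prepared just before use, and check whether it is 20T or 100T, since they differ fivefold in activity. A usual dose is 3 to 5 mg of 20T per gram of wet cells.
- The cultures were harvested later. Walls become much more resistant towards stationary phase, so harvest at an OD600 of about 1 to 2.
- The pretreatment failed. Add fresh DTT to 10 mM in 100 mM Tris-sulfate, pH 9.4, and shake at 2 mL per gram for 20 minutes at 30 °C. Old DTT or a low pH leaves the wall's outer protein layer intact.
- The digestion conditions have drifted. Wash the cells once, then digest at about 7 mL per gram in 1.2 M sorbitol, 20 mM potassium phosphate, pH 7.4. Prewarm the buffer to 30 °C and shake gently to keep the cells suspended.

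To tell these apart, split a small log-phase culture four ways and compare old and new enzyme, each with old and fresh DTT and buffers. Every 15 minutes, dilute samples 1:100 into water and into 1.2 M sorbitol. Aim for the OD600 in water to fall to 10 to 20% of the sorbitol reading within 30 to 45 minutes. If all four digest well, culture age was probably responsible.

If a preparation stalls, add a second dose of enzyme and allow another 15 to 30 minutes, or use lyticase, titrated with the same test. Avoid much longer digests, because contaminating proteases can degrade mitochondrial proteins. Once the test passes, wash in cold sorbitol buffer and homogenise on ice with about 15 strokes.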